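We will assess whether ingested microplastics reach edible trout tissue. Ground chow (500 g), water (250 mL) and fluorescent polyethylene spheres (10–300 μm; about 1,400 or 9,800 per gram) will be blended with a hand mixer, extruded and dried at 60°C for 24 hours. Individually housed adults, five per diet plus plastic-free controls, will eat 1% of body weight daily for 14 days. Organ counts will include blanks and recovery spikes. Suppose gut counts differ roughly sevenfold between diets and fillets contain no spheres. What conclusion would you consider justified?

I'll start with how many spheres each fish meets. Assuming a trout of roughly 500 g, it eats 5 g daily, giving about 7,000 or 49,000 spheres a day and 100,000 or 690,000 over the fortnight. Gut passage takes roughly one to a few days, so exposure is sustained, and gut counts mostly reflect recent meals. Drying at 60°C is well below polyethylene's melting point, so the spheres should survive preparation.

Could clumping make the doses unreliable? Each portion contains thousands of spheres, so random variation is only about 1%. Hand mixing will add more, but even twofold differences between portions would largely average out over 14 meals. To undermine an empty fillet, fish would have to receive almost no spheres, and gut counts tracking the sevenfold dietary difference argue strongly against that.

I also wonder whether rare transfer could be missed. If I examined a tenth of the muscle with 80% recovery, a zero would be compatible with up to roughly 40 spheres per fish, or about 0.005% of the high dose. That is still a tight limit, and whole fillets would tighten it. It applies to the mixture as a whole, since the smallest spheres, which are likeliest to cross, make up only part of the dose. Still, most of this size range is far too large to pass readily through intact gut epithelium, so empty fillets are what I would expect.

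Given clean blanks and good spike recovery, including at the small end, I would conclude that the trout ingested the spheres in proportion to dose, with no detectable accumulation of 10–300 μm polyethylene spheres in edible muscle over 14 days. I would report the detection limit from the tissue mass examined and the recovery. The conclusion would not extend to smaller particles, fibres or much longer exposures.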